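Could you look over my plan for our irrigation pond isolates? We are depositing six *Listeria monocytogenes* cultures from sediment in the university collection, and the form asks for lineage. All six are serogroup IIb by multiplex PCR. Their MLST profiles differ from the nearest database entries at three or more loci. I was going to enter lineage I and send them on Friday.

Enter "lineage unconfirmed" for now. The IIb marker, ORF2819, is also carried by some lineage III strains, so PCR cannot settle the lineage of such unfamiliar genotypes. Concatenate each isolate's seven MLST sequences, align them with references covering all four lineages, and make a neighbor-joining tree. Report the lineage each clearly groups with, even if it contradicts the serogroup, and give the PCR pattern separately. If support is poor or the genes disagree, sequence the genome. They may well be lineage I, since novelty alone proves nothing.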